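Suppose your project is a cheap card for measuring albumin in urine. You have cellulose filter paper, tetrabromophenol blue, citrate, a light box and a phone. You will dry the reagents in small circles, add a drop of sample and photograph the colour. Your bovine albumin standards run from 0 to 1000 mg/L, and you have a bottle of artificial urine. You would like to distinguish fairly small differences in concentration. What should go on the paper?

Most people would borrow the dipstick recipe and buffer at pH 3. The reasoning is that, below its pKa, the dye stays yellow until protein binds. On filter paper, though, that choice can cost you a factor of two or three in calibration slope. We aren't sure why, but a wet spot need not have the pH of the stock you dried there, especially if dye outweighs buffer.

So begin a unit higher, at pH 4. Use 100–250 mM citrate and 5–10 mM dye, and dry them in separate applications, because premixing gives poorer sensitivity.

In the same session, make spots at pH 3 and pH 5. Run triplicate calibrations on all three, photograph at 15 minutes, and plot the red channel against concentration. Compare slopes, linear ranges and detection limits. The detection limit is 3.3 times the standard deviation of the intercept, divided by the magnitude of the slope. If a blank looks greenish, keep it in the running. You are choosing by how much the colour changes with protein.

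Next, vary the citrate concentration. More buffer sounds safer, but going from 10 to 500 mM can roughly halve your slope, while the weakest buffer may lose linearity at the top of the range. After any large change, check the best pH again.

Then compare standards in saline with standards in artificial urine. Urine brings its own buffer, which can overpower yours and make readings falsely high, even with 250 mM citrate. If that happens, try 500 mM at pH 4, or go back to pH 3, and see which brings the slope into line with saline. Finally, spike real samples with known amounts of albumin and check the recovery.

The evidence behind these starting points is thin, and slopes can vary twofold between runs. That is why you make the comparison yourself, side by side.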